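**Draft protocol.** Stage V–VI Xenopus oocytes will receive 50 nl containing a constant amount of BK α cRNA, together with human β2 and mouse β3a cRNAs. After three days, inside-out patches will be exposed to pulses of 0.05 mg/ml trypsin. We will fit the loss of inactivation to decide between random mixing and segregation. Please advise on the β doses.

**Comments.** Both additions depend on a third component that stays fixed. In such arrangements, whatever one captures is denied to the other, so separate tests overpromise. An overexpressed active receptor, for instance, can reduce signalling in a fly wing, probably by monopolising a partner of the native receptor.

Here the common partner is α, and the loser happens to be β3a. Equal amounts give essentially β2-like currents, even though mouse β3a is effective alone and inactivates two to three times faster. The reason is unknown. Taking injected ratios at face value would overstate β3a's share and could stop the fits converging. Please add these steps:

1. Prepare both cRNAs in parallel, and keep to those stocks and one oocyte batch.
2. Set β2:α near 1:1 and β2:β3a at 1:4, 1:8, 1:12 and 1:24, with single-β controls for digestion rates.
3. Convert injected β2 and β3a amounts, Q2 and Q3, to an effective β2 fraction, p = sQ2/(sQ2 + Q3).
4. Fit each model to all ratios with only the shared advantage s free, then compare residuals.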